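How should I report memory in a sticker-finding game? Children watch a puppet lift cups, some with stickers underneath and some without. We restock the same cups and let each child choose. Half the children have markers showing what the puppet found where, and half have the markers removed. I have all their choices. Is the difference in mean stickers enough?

Classify each child's strategy first. Take the rounds where the puppet lifted an empty cup, and mark children who chose exactly its set on at least half. Compare how common they are in each group, then show the sticker gap including and excluding them. If it mostly vanishes, that points to this subgroup.

Removing markers may encourage wholesale imitation, which lowers the mean just as forgetting does, although imitators remember every cup. The evidence is limited and comes from adults, so check your own children, including those who understood the rules.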